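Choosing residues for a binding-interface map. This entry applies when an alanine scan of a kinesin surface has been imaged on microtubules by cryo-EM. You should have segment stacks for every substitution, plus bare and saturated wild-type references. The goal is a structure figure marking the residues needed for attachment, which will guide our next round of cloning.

Residues are usually marked when substitution dims the 80 Å layer line, but that also flags mutants that remain attached and rock.

1. Average aligned segments without picking coated ones, because picking inflates coverage.
2. Scale axially averaged profiles to tubulin and integrate all outer density, M, because rocking spreads it out.
3. Calculate (M − M_bare)/(M_saturated − M_bare) to express coverage relative to the references.
4. Cross-check by co-sedimentation, since this estimate remains unvalidated.
5. Mark residues only where binding drops, because ample density with a dim line indicates lost order.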